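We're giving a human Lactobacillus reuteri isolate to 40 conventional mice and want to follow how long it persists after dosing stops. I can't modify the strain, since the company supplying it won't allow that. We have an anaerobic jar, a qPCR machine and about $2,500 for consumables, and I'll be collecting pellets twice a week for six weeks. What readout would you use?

I'd use strain-specific qPCR on fecal DNA, backed by culture at a few time points. Conventional mice often carry their own L. reuteri, so neither species-level primers nor MRS counts will distinguish your isolate.

Ask the company for a validated assay or the genome sequence. Failing that, get permission to sequence it, and design two or three primer pairs against single-copy regions absent from other L. reuteri genomes, avoiding mobile elements. Keep a pair that gives no signal in pre-dose pellets from every cage. Make your standard curve by spiking counted cells into blank feces before extraction, and expect a detection limit around 10^4 to 10^5 cells per gram.

Extraction is what will strain the budget, since 480 samples at roughly $4 to $6 each leaves little or nothing for PCR. Weigh and freeze everything, then extract in time order, using bead beating, and stop for each mouse after three consecutive negatives, apart from a final check at week six. About 250 extractions with duplicate SYBR reactions should fit. Human isolates often wash out within a week, so add collections on days 1, 2 and 3 after the last dose.

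To confirm that the signal represents live cells, plate fresh pellets from a subset on MRS with 50 µg/mL vancomycin, incubate in the jar at 37°C for 48 hours, and test colonies with your primers. Other lactobacilli will grow too, so PCR on a plate sweep helps when yours is rare. If the isolate already has a resistance that your mice's lactobacilli lack, selective plating becomes the cheaper, more sensitive main readout. A spontaneous rifampicin-resistant derivative would also work, but the company may well count that as modification.

Move the mice to clean cages when dosing ends and again a day or two later, because coprophagy can mimic persistence. Report time to loss of detection, accounting for cage in the analysis.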